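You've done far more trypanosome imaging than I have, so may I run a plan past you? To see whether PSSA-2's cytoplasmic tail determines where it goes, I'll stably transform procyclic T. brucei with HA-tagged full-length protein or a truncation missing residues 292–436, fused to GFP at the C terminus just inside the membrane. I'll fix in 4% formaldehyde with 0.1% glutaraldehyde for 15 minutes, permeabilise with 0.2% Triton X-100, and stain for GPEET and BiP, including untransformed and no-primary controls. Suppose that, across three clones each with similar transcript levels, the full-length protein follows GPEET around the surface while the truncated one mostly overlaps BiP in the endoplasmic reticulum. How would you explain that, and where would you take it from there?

If this interpretation proved wrong, the likeliest culprit would be the construct, since the truncation both loses its tail and gains GFP. Your staining controls and three clones can't separate those changes. However, GFP folds independently on the cytoplasmic side, across the membrane from the ectodomain that ER lumenal chaperones inspect, and it is commonly tolerated there. It would have to block most export to produce your pattern, which is possible but less likely than an effect of removing 145 native residues.

A cut so close to the membrane could also remove basic residues that help anchor the helix. That is mainly a concern if none remain at the junction, which you can check from the sequence.

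My reading is that the tail is needed for efficient ER exit and surface delivery, probably through an export signal or a binding partner, although it could instead support folding or assembly. Next, I'd compare full-length and truncated proteins carrying the same HA tag, keeping the membrane-flanking residues, and confirm intact products by immunoblot and exposure by surface biotinylation. I expect the truncation to stay in the ER. Then map the requirement with nested deletions and point mutations, and graft the tail onto a reporter to test sufficiency.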